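A hasty reader takes narrow error bars on a brain-scan cleaning benchmark to mean that the winner is settled. But one widely used denoiser starts randomly, and rerunning it on identical scans can reverse the ranking. Resampling the participants from a single run never exposes this.

Replication can be equally reassuring in face perception. Successive groups of women prefer men's faces slimmed in frontal photographs, yet the preference can vanish with 3D models seen from two angles, for reasons unknown. In each case, the repeats leave an influential choice untouched.

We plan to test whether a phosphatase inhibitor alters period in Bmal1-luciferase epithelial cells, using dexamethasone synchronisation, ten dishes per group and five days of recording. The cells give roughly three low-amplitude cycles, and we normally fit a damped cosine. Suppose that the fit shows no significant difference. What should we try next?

This verdict would also rest on one unvaried choice, and more repeats would sharpen the estimate while preserving its bias.

| Case | Repeated | Left untouched |
|---|---|---|
| Scans | Participants | Random start |
| Faces | Raters | Display format |
| Cells | Dishes | Period estimator |

The fit could be missing a change, but switching to whichever method gives significance could invent one. In weak rhythms, the same traces can show significant shortening by one estimator and lengthening by another, probably because the cycles change shape. Unlike the denoiser's variation, this won't emerge from reruns, and a second sinusoidal fit carries the first one's assumptions.

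First test that the traces are rhythmic, since barely cycling controls make a poor reference. Then set the cosine result beside mean intervals between peaks, troughs, rising crossings and falling crossings, all from hours 24 to 96. Run a Bonferroni-corrected permutation test for each, and report all five.

- If directions agree, give the direction and range, even where some miss significance.
- If only one shows an effect, call it tentative.
- If significant effects oppose each other, state that no consistent period change could be established.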